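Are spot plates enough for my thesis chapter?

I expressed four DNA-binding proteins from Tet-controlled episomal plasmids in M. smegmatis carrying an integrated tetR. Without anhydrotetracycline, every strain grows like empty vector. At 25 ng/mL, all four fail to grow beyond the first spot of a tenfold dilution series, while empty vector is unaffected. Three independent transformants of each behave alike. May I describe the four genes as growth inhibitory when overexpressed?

Your plates support that description. Induction screens run into trouble when a gene appears harmless, since lingering TetR repression may have kept its product too scarce to act. Such a gene needs testing by transformation into a repressor-free host. All four of yours already inhibit reproducibly, so induction evidently supplied enough protein, and that extra assay would not change the calls.

Present the dilution series as planned, including the empty-vector control that shows the inducer itself is tolerated. Keep the word "inhibitory," because these plates do not separate killing from arrest.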